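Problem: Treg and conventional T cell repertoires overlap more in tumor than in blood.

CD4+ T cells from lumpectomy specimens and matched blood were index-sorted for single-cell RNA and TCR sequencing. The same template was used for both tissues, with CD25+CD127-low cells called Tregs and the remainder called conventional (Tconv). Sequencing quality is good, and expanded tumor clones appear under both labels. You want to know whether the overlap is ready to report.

Likely cause: The remainder contains CD25+CD127+ cells. Although mostly conventional in blood, they can be Treg-like in breast tumors and take part in much of the sharing with Tregs. Their inclusion can even create Treg–Tconv overlap where CD25-negative cells share nothing with Tregs.

Main fix: Regate the index files into CD25-negative cells regardless of CD127, CD25+CD127-low cells, and CD25+CD127+ cells. Retain the last group, which may be an intermediate, and provisionally regard it as activated and Treg-like.

Then work through these checks.

1. Compare the three groups cell by cell within each tumor, since bulk averages cannot tell mixed cells from intermediate ones. Look in the double-positive group for regulatory genes (FOXP3, IL2RA, CTLA4, TIGIT, ENTPD1), tumor Treg genes (CCR8, LAYN, MAGEH1, IL1R2) and activation genes (TNFRSF4, TNFRSF9, TNFRSF18). These should exceed Tconv levels and may match Treg levels, while IL7R should be reduced but detectable.

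2. If that program is missing and CD40LG, TCF7 and ANXA1 are high, favor conventional identity. The Treg-like expectation rests on few tumors, does not apply to your blood samples, and needs verifying in other cancers.

3. Flag CD25+CD127-low cells with little FOXP3 and high CXCL13, PDCD1 and IFNG as uncertain.

4. Recalculate each patient's overlap for all three pairs. With clone frequencies p and q, Morisita–Horn similarity is 2Σpq/(Σp² + Σq²). Report clones present in every group, and total the within-Treg frequencies of clones shared with each other group. Show the pooled result only as a sensitivity analysis.

5. Compare lopsided clones with measured sort impurity. Contamination of 1–3% can put a dominant clone into another group at low frequency.

Interpretation: If overlap falls after regating, the original score depended on the double-positive cells. That does not show that they suppress, and neither shared clones nor pseudotime reveals which way cells convert.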